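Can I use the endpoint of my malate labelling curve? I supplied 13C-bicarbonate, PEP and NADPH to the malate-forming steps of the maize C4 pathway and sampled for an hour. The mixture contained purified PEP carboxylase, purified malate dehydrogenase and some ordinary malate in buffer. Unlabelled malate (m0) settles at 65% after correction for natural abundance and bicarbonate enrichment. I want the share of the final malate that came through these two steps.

Yes, it is 100 − 65 = 35%. A plateau becomes merely an upper bound in leaves, where malate outside photosynthesis can slowly acquire label too. There you would regress malate m0 on aspartate m0 over the first 20 s, take 100 minus the intercept, and check that against the plateau, since evidence on the gap is mixed. Your tube, however, holds two purified enzymes in one solution. It has no side pathway or compartment to supply a slowly labelled pool, so all the labelled malate is the product you want to count.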